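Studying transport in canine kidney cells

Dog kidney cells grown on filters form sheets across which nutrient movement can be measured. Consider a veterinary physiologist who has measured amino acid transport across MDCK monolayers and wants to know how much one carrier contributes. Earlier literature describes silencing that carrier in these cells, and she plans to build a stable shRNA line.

Silencing is informative only if the carrier is expressed, which precedent cannot guarantee. Even background signal becomes 100 percent in a normalized control. She should first obtain untreated samples from several unrelated MDCK RNA-seq studies and express the carrier as parts per million: its value divided by the protein-coding total, times 1,000,000. Readings consistently below about one, with modest genes such as TBP readily detected, favor another model. The threshold is approximate and strains vary, so construction should wait until raw qPCR values and a validated antibody establish expression in her own monolayers.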